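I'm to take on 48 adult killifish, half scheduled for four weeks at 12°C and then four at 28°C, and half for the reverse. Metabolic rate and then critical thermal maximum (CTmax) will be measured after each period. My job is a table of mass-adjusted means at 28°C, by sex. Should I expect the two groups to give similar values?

The groups will share a test temperature but not a past, and an organism's performance can depend on how it got where it is. Yeast's ADH2 promoter is strong in cells grown on ethanol, yet weak in minimal-medium cultures that reach ethanol by exhausting glucose.

For that to trouble me, the earlier state has to survive until the reading I use. In killifish, warm acclimation and testing do leave such a trace: a month into the cold, CTmax is still about 1°C higher and metabolism lower.

But my table contains only warm readings. After four weeks at 28°C, earlier cold has no detectable effect on either trait, and that is exactly my species and schedule.

So I expect agreement within ordinary scatter. I'll keep the timetable, pool the groups' warm readings, and report the means with confidence intervals.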